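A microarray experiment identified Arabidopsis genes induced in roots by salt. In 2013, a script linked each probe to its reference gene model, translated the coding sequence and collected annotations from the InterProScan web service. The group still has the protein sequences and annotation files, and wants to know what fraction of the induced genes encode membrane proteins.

Follow one gene through the pipeline. The array measures expression, but the sequence comes from a reference model, so it is probably identical to a UniProt entry. Around 2013, such queries could come back without helices, probably because the server reused stored matches that excluded licensed predictors.

A blank therefore has two possible origins: TMHMM found nothing, or TMHMM never ran. Counting both as soluble understates the membrane fraction, potentially down to zero. Normal domain matches cannot distinguish them.

It follows that every blank is undetermined until a calculation is made. Run TMHMM and SignalP directly on the original proteins, check that the termini are complete, and discount helices explained by signal peptides. Then divide the number of complete proteins with a remaining helix by the number of complete proteins tested.

Since recognition depends on exact sequence identity, disabling lookup or making one conservative substitution in a copy should also work, provided the predictors are available. Keep substitutions away from termini, hydrophobic segments and catalytic motifs.

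The mechanism is inferred from limited evidence. To check a service, see whether a known UniProt membrane protein shows helices only after such an edit.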